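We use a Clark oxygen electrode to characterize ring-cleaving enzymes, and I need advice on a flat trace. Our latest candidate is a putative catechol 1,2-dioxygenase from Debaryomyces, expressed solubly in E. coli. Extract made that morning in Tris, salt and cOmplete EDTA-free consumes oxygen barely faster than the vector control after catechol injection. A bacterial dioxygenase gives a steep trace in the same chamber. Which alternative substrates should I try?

Stay with catechol for one more experiment, and change how you prepare the extract. cOmplete EDTA-free can leave a yeast catechol 1,2-dioxygenase with only a few percent of its activity. An inhibited enzyme consumes little oxygen, so an electrode is misled just as a spectrophotometer would be, and a substrate survey could simply give you more flat traces. Your bacterial control shows that the chamber works, but its sensitivity to the cocktail may differ.

Begin with a newly harvested pellet. Break half in cold pH 7.5 buffer containing neither cocktail nor EDTA, and half in the same buffer with your customary cocktail dose. Treat vector-only cells likewise. Measure straight away, because both freezing and overnight refrigeration can cost you activity.

Calibrate the electrode at a fixed temperature between 20 and 25°C. Fill it with air-saturated 50 mM Tris-HCl, pH 7.5, add extract, and inject catechol to about 0.5 mM once the baseline settles. Include your bacterial control in the session.

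Take the initial oxygen uptake rate and subtract the corresponding vector rate. Cleavage uses one oxygen molecule per catechol, so U/mL equals net uptake in mM per minute multiplied by chamber volume and divided by extract volume, using the same volume units. Check that active samples also gain absorbance at 260 nm, since oxygen uptake alone does not identify the product.

Next, expose a portion of the cocktail-free extract to the original dose for the original time. A rate that emerges without cocktail and drops on its return establishes interference. In that case, call the gene functional and revisit earlier negatives. Desalted old extract is no substitute, as recovery is uncertain.

This sensitivity is documented for just one yeast enzyme, which is why you need the paired test. If fresh, cocktail-free material stays flat, proceed to other substrates, iron loading and tag placement.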